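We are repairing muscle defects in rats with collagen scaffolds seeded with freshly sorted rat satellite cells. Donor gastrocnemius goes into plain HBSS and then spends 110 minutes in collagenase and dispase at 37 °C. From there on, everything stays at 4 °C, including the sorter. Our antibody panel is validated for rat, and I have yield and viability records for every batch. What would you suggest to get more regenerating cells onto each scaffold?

Your cold handling begins only after 110 warm minutes in enzymes. In mouse muscle stem cells, digestion has p38 and JNK running within 40 minutes, driving early activation and death, so your cells are probably compromised before they are cooled.

Protect them from dissection onwards. The working dose is 10 µM SB202190 together with 2.5 µM SP600125, freshly diluted. Put a tenth of that in the harvest buffer and washes, and the whole dose in the enzyme, lysis, antibody, sort and collection solutions. Stop digesting at 20 minutes, let the tissue settle, and decant the supernatant into fully dosed, ice-cold HBSS with 0.2% BSA. Redigest what remains for 20 minutes, combine, and sort with your rat panel.

I am extrapolating across species, so process the opposite leg with DMSO only. Look for reduced phospho-HSP27 and phospho-c-JUN, more live cells per gram and more division at 48 hours. If rat tissue releases too few cells, extend the incubation only as far as a time course shows is necessary.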